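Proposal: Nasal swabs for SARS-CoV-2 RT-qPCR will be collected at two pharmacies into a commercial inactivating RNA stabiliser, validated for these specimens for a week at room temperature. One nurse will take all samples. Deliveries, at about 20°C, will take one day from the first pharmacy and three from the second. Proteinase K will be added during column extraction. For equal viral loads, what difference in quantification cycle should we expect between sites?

Review: Swabbing technique is the obvious concern, but using a single nurse answers it.

The unequal journeys, with protease added only afterwards, also caught my attention. Wherever a sample remains chemically active, longer holding leaves less of its original content. In plain water, nasal RNases would probably make the second site's samples amplify later, and I would ask for proteinase K in the tubes before swabbing.

That argument requires the RNases to be working in transit. Here the stabiliser disables them at collection, and both journeys fall well within its validated time and temperature. It also inactivates the virus before anyone removes a cap. Expect no systematic difference between sites beyond ordinary assay scatter. Keep proteinase K at the extraction step, follow the column instructions, and analyse both sets together as proposed.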